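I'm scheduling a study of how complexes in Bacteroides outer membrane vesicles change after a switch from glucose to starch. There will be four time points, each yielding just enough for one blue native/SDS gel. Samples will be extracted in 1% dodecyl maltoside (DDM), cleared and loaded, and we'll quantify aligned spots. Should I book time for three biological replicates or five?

Either number assumes that a barely processed extract will give measurable spots. When something inherent in a sample degrades a separation, it comes back with every preparation, and averaging cannot recover detail that none of the runs contains.

In your case every tube will contain dissolved membrane lipid, the suspected reason that cleared vesicle extracts can smear on native gels. You could use up twenty samples and still miss a response to starch because the spots have no boundaries.

Book a pilot on a separate, larger batch first, since washing these extracts can resolve complexes that direct loading loses. For one wash, add nine volumes of cold native buffer containing 0.5% DDM and concentrate to the initial volume on a 100 kDa regenerated cellulose ultrafilter. For a second, use 0.1% DDM. Measure protein afterwards and add dye at the last moment. The benefit needs confirming in your strain, so allow three equally loaded gels: unwashed, washed once and washed twice. Check recovery and the filtrates too, as your cultures may need enlarging to cover losses.

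Fix the minimum washing that gives quantifiable spots for the whole series, and choose your replicate number from the variation among independent cultures processed that way.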